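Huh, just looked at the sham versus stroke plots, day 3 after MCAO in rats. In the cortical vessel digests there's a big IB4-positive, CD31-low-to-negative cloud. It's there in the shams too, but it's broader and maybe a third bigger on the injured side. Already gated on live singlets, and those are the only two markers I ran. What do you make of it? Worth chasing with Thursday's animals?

A big cloud in shams could well be smooth muscle, which can bind IB4 in rat brain arteriole digests, though labs differ on this. The increase is most likely microglia and macrophages, which bind IB4 and expand by day 3, joined by incoming monocytes. It's worth a couple of extra antibodies on Thursday, but not extra animals.

1. Add CD45 (OX-1) and CD11b/c (OX-42), with Fc block and FMOs. Microglia should be CD45-dim and macrophages brighter, though activation blurs this.
2. For any CD45-negative part, check smooth muscle actin in fixed sham and stroke aliquots. If that's negative, consider endothelium that lost CD31 to digestion or injury. Try a gentler digest, or stain sections for RECA-1, Iba1 and IB4.
3. Add counting beads and run the contralateral cortex, since endothelial loss alone could inflate the percentage.

Keep calcium in the IB4 buffer and include an unstained stroke sample for autofluorescence. If the increase is myeloid, that's the expected response, so gate endothelium as CD45-negative, CD31-positive and move on.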